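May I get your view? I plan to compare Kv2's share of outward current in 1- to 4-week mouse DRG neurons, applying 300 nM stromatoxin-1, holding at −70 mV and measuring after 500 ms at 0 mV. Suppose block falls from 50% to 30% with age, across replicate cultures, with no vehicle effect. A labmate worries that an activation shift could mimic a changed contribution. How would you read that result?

Let me think about what a shift would do. At 0 mV, Kv2 is only partly activated, so its current depends on both channel number and open probability. Going from 50% to 30% means that the sensitive current, relative to everything else, falls a little more than twofold. Starting near half-activation, a positive shift of roughly 10 to 15 mV could do that, which is possible.

But would that make your conclusion wrong? You are asking what share of the current Kv2 carries. If fewer of its channels open at 0 mV in older neurons, it really does carry a smaller share there. The shift would be an explanation for the change. It would only mislead you if you claimed fewer channels or extended the percentages to other voltages. Growth of the other currents could also lower the share, and your recordings already give you the absolute amplitudes.

I would read it as a real developmental decline in the stromatoxin-sensitive, Kv2-attributed share of sustained outward current at 0 mV, from about half to 30%.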